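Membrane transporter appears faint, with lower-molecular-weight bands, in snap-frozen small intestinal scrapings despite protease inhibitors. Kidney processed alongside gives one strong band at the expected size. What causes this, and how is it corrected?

The likeliest cause is proteolysis, probably because scraping ruptures cells and mixes them with mucus and pancreatic enzymes. These can overwhelm a standard inhibitor cocktail, and freezing only pauses them. The intact kidney band suggests that the antibody and transfer are sound.

Correction starts at collection. Replace scraping with villus isolation, which is slower but washes the cells before lysis. The benefit may vary between transporters, so first compare both methods on spare tissue.

Remove the intestine first, trim away pancreas and flush immediately with ice-cold saline containing inhibitors until it runs clear. Open it, gently wipe off mucus and wash 1 to 2 cm pieces three times in cold calcium- and magnesium-free PBS. Rotate for 30 minutes at 4°C in this PBS with 2 mM EDTA and inhibitors. Release the villi by inverting in fresh PBS, pellet at about 400 g for five minutes and wash once.

Homogenise in 10 to 20 volumes of cold buffer with double-strength cocktail, 1 mM PMSF, 2 to 5 mM EDTA and about 0.1 mg/mL soybean trypsin inhibitor. Add PMSF just before use because it decays quickly in water. Pellet the membranes promptly to remove soluble proteases, and store single-use aliquots.

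Digestion can also continue in sample buffer, where SDS unfolds the transporter while some proteases remain active. Keep inhibitors present and compare 37°C for 15 minutes with 70°C for 10 minutes, since boiling aggregates many transporters.

The quickest test is to mix intestinal and kidney lysates, incubate for 20 minutes at 37°C and run them beside kidney incubated alone. Loss of the kidney band only in the mixture shows that active protease remains. A negative result still allows damage before lysis, often visible as a loss of large proteins on Ponceau staining.

If the smaller bands persist unchanged after careful collection, consider differences in glycosylation or cross-reactivity. Convergence of the kidney and intestinal bands after PNGase F supports the former, while knockout tissue or an antibody to another epitope tests the latter. A faint band may also reflect sampling a segment with low expression.

Already cleaved samples cannot be repaired. If villus preparations also degrade, or you need the crypts, freeze flushed, intact segments and homogenise the frozen powder in cold 10% trichloroacetic acid, then wash the pellet with acetone and dissolve it in SDS buffer.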